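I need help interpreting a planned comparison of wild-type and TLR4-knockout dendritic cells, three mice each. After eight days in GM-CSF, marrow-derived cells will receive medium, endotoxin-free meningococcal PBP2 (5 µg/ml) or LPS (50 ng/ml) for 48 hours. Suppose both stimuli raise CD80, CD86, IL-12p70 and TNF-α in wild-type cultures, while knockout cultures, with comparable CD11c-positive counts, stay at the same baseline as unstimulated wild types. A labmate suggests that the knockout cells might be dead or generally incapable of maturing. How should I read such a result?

The GM-CSF culture method was developed with normal mouse marrow and relies on precursors that survive, differentiate and retain their maturation machinery. TLR4-deficient marrow should meet those requirements. GM-CSF uses its own receptor, and deleting TLR4 leaves MyD88, NF-κB and the other innate receptors in place.

The labmate's concern is logically fair, because LPS also requires TLR4 and so cannot demonstrate that the knockout cells can respond to something else. However, death would have to be nearly complete to erase every response, which fits poorly with comparable CD11c-positive counts and normal baseline CD80 and CD86. A general maturation defect would require an additional abnormality in cultures from all three mice. Neither is likely, and unresponsiveness to LPS is exactly what healthy knockout cells should show.

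The comparison also relies on PBP2 carrying no other TLR4 agonist. At 5 µg/ml, contamination of roughly 0.01% by mass would supply 0.5 ng/ml of LPS, enough to stimulate these cells. That makes purity important, but the preparation is specified as endotoxin-free, and nothing given contradicts this.

The result should be read as showing that PBP2 induces dendritic cell maturation and cytokine production in a TLR4-dependent manner, although it does not establish direct binding to the receptor. A viability dye and a TLR4-independent stimulus such as CpG DNA would answer the labmate directly, and the knockout cells would be expected to be viable and to mature normally.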